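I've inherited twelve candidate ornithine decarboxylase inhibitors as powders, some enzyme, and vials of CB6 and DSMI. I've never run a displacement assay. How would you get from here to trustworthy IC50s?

Get the reporter working first, then the enzyme, then the inhibitors. DSMI is bright inside CB6, so fluorescence falls as putrescine displaces it. In black plates, try 1 µM DSMI in 10 mM Tris at pH 7.5, exciting near 450 nm and reading near 580 nm. Titrate CB6 over the low micromolar range and choose about half the maximum enhancement. CB6 dissolves poorly, so keep stocks dilute. Then calibrate with putrescine in the complete mixture, including ornithine.

Start with about 20 µM PLP and ornithine near its Km, roughly 0.1 mM for mammalian enzyme, which also benefits from DTT. Choose an enzyme concentration giving a linear slope for 10 to 20 minutes, and confirm that doubling it doubles the rate.

Dissolve the powders in buffer wherever possible. DMSO competes for CB6, so a routine 0.5% erases most of the signal, even with matched controls. Stay at or below about 0.005%, confirming your own limit by titration. If you need more, run the reaction separately and dilute timed aliquots into the reporter to reach that limit, checking that putrescine remains detectable. Test each compound without enzyme, with and without putrescine, since amines may bind CB6 themselves. Any that interfere need another readout, such as putrescine by HPLC.

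Run ten threefold dilutions in triplicate, with uninhibited, enzyme-free and DFMO controls. Preincubate for a fixed 15 minutes and start with ornithine. Convert initial slopes to rates using your calibration, normalise to controls and fit a four-parameter logistic curve. Repeat on three days, and report substrate concentration and preincubation time, since irreversible inhibitors such as DFMO look stronger with longer exposure.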